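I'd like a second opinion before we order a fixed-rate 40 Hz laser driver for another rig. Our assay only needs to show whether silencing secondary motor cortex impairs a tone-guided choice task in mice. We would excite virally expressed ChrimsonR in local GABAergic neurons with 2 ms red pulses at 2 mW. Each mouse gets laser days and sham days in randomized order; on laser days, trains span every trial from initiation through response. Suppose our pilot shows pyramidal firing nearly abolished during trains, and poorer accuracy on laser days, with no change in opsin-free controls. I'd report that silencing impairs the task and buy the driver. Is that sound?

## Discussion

My first concern is whether 2 ms pulses at 40 Hz can hold cortex quiet across the 23 ms gaps. ChrimsonR closes over roughly 15 ms, and the resulting GABA-mediated inhibition lasts on the order of ten milliseconds or more, so bridging the gaps is plausible. More decisively, the pilot shows pyramidal firing nearly abolished. That also leaves little scope for the deficit to come from pyramidal output being entrained at 40 Hz.

Heating looks small. The duty cycle is 8%, so 2 mW pulses average just 0.16 mW, at a wavelength that tissue absorbs weakly. Mice can see bright red light, and flicker could distract them, but the unchanged opsin-free controls argue against both that and a thermal explanation.

Rebound firing at the end of a train could matter if it preceded the choice. Here the train continues through the response, so the choice is made under suppression. Silencing every trial for a day could allow compensation, which would tend to shrink the deficit, or could alter strategy and engagement across the session. That limits any claim about which computation is disrupted, or when, but the stated claim is only that performance suffers. Randomized days within each mouse take care of systematic practice effects and drift.

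Suppression will probably extend somewhat beyond the illuminated tissue and reduce drive to connected areas. This is normal for local cortical inactivation, and the wording does not claim that the choice is computed exclusively there. Finally, a fixed rate gives up frequency comparisons and some ways of tapering the offset, neither of which this assay needs.

I am fairly confident that the conclusion is sound, given the pilot as described. I would report that silencing secondary motor cortex impairs the task, and buy the driver.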